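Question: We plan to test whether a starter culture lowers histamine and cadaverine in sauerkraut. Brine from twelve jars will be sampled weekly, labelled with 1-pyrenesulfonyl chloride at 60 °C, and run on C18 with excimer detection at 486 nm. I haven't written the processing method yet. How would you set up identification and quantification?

Best answer: Your detector sees reaction products, so first establish how many each analyte makes. A molecule with several reactive positions can leave a labelling step in several guises. Protein chemists meet this when a maleimide dye, intended for a cysteine that turns out to be blocked, slowly attaches to assorted amines and still gives a fluorescent probe.

In your brine, histamine offers ring nitrogens besides its amino group. Following only one product sacrifices signal and skews the comparison if its share varies. An overlooked product can also inflate cadaverine.

With your reagent, histamine does form an excimer, and can appear as three well-separated peaks despite complete labelling, all with the doubly labelled mass. Linear polyamines appear once each. The evidence is limited, so map your own system with individual amine standards and a reagent blank. Accept excimer peaks that increase with concentration, wherever they elute. Tune the gradient until cadaverine and the histamine peak immediately following it reach a resolution of 1.5, and quantify histamine from its combined areas throughout.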